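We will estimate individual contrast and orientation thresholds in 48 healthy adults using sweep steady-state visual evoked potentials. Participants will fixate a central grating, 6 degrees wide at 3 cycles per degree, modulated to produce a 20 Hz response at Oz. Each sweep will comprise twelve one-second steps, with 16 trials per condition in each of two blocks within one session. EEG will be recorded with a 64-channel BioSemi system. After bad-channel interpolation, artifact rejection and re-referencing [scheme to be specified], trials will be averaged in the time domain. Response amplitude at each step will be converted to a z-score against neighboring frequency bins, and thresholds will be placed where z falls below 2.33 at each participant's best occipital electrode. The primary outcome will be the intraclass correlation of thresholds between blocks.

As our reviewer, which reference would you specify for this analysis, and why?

The threshold here is set by response amplitude relative to neighboring frequency bins, so the reference should be judged by the signal to noise ratio it gives near threshold. Each step supplies only sixteen seconds of data per block. Noise that shifts the crossing by a step or two will directly reduce agreement between blocks.

A central 6 degree grating driving a 20 Hz response should produce a fairly compact field over the occipital pole. Much of the background activity is spread more widely, so nearby electrodes share it. Subtracting the surrounding activity should remove proportionally more noise than signal, even though the response itself becomes smaller.

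A distant reference such as Cz or Fz preserves amplitude but cancels less posterior noise and can introduce sensorimotor beta or frontal muscle activity, both of which overlap 20 Hz. The mastoids risk adding neck and jaw activity. The common average is defensible with 64 channels and dilutes noise from any single site, but it leaves much of the activity shared across the back of the head. It is likely to be adequate for strong responses and less sensitive at the weak steps that determine your outcome.

A surface Laplacian has its own risks. It attenuates broad sources, which may matter more for the orientation response, but this small, rapid stimulus should mainly drive early visual cortex in both conditions. It is less accurate at the edge of the cap, although Oz has neighbors on all four sides in this montage, including Iz. It also amplifies noise confined to one channel, which your interpolation and artifact rejection should limit by coming first.

I would specify a surface Laplacian, computed as spherical spline current source density. I am fairly confident that it will improve detection, and less sure of the gain in intraclass correlation, which also depends on the spread between participants. Fix the spline parameters in advance, and choose each participant's electrode from the strongest stimulus steps, keeping it the same for both blocks.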